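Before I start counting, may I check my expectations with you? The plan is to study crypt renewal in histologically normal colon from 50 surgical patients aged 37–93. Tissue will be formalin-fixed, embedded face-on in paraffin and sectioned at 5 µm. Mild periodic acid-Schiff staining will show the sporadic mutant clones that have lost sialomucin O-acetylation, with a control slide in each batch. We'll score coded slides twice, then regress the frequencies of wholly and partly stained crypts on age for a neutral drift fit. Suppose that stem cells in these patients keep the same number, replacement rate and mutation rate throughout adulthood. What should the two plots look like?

I start with how a crypt comes to be stained. One stem cell loses O-acetylation, its descendants form a stained sector, and drift either removes that sector or lets it fill the crypt. Partly stained crypts are therefore a transient pool, with constant entry balanced by loss and fixation. Wholly stained crypts are an end state, so they accumulate.

Could the marker distort this? The change affects a secreted mucin, which gives me little reason to expect an effect on competition within the niche. Even a constant modest advantage, or a constant tendency to miss small sectors, would alter the fitted rates while preserving the shapes. To bend the plots, stained crypts would have to disappear or multiply preferentially over decades, or detection would have to vary with age. Neither seems likely with this marker and controlled staining.

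I also need to consider who is informative. Only heterozygotes reveal a clone after one hit. Constitutive non-acetylators stain throughout and must be set aside, while homozygous acetylators show almost no clones. That could leave roughly half your patients or fewer, depending on ancestry. Genotype should be unrelated to age, so this affects precision and the denominator for absolute rates without creating a trend.

I would expect the frequency of wholly stained crypts to rise linearly with age, and that of partly stained crypts to stay low and flat from 37 to 93. Fixation takes roughly years, so even your youngest patients should have reached the plateau. The rising line's slope equals the rate at which new clones arise per crypt multiplied by their fixation probability, which is 1/N for N neutral stem cells. If the same rates held in childhood, it would extrapolate to zero at an age near the mean fixation time.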